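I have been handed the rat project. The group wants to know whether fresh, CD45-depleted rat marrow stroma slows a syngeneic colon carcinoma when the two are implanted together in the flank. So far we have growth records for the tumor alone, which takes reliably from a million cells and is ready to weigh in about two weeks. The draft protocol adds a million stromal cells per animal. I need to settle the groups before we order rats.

Each tumor weight in this assay comes from a mixture chosen on the day of injection, so it tells me about that mixture only. That matters because, in mice, fresh marrow stroma can suppress well at one cell per ten tumor cells, barely at parity, and undetectably at two to one. The draft could miss an effect, and escalating afterward could bury it further. Nobody has established why this happens.

I cannot assume rats behave alike. The pattern rests on thin mouse evidence, and other laboratories report mixed results, so I need to check it with my own titration.

I will hold the carcinoma at 10⁶ cells and use stromal ratios of 0, 0.1, 1, and 2, with roughly twelve rats each. My main comparison will be 0.1, meaning 10⁵ stromal cells, against tumor alone. I would like a 0.03 group too, as 0.1 need not be the best dose. Plain CD45 depletion will do for now. I will weigh the tumors at two weeks and repeat the best ratio with a new marrow preparation.

If someone runs the draft first and sees nothing, my answer will be to drop to 0.1 before altering anything else. Cutting the carcinoma dose alone would only raise the ratio. Nor will I top up the stroma because little survives, since a brief early action may be enough.

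For specificity, I will substitute the same number of CD45-positive cells. With a working dose, I can sort on CD31 and CD105, looking first at the double-negative cells. Then I will measure tumor neutrophils, using reagents validated for rats in place of the mouse Ly6G tools. Any depletion experiment needs depleted and control-antibody animals both with and without stroma, because depletion may itself reduce growth.

Whatever I find will apply only to co-implantation at these doses.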